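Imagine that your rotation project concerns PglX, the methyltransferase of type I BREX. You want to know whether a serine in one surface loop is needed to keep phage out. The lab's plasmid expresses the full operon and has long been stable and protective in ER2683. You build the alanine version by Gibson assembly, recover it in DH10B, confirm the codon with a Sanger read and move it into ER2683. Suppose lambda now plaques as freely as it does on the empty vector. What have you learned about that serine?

You have learned very little so far. You read one small stretch of a large plasmid, and the rest passed through a strain you had never checked. We tend to treat cloning cells as neutral containers, but a defence operon is at work inside them. If it makes them sick, which cells form colonies? The ones that received a dud do. With BREX in DH10B, that can be every colony you pick.

So go back and transform the assembly itself into ER2683. You know that the active system survives there, and that matters more than competence. Build the wild type in parallel, sequence whole plasmids from several colonies, and store them in that host. Then repeat the plaque assay with three or more independent cultures, alongside wild type, empty vector and a pglX deletion.

And when both constructs keep coming back broken in different places, suspect the strain early. I should add that the evidence is slim and the mechanism is a reasonable guess. For a new operon, try the wild-type assembly in several strains and see which keeps it intact and active.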